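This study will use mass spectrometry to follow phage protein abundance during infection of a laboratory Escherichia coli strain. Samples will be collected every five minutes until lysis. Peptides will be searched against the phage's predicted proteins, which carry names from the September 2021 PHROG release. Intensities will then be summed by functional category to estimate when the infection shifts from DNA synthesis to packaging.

Category assignments will be audited before any intensities are summed. A misnamed replication protein could make packaging appear to begin early, and neither confident peptide identification nor a strong family match would expose the error.

We will first flag normally single roles that appear twice. All protein profiles, including those with confident names, will be searched against pdb70. Hits must exceed 80% probability with an E-value below 1e-3, and a match to one small domain will not justify renaming. We will then examine each candidate's neighboring genes.

Where structure and neighborhood support the same alternative, that alternative will replace the family name. Any phrog_800 member will receive particular attention. Although called "terminase small subunit", in Kuttervirus it lies among nucleotide metabolism genes, distant from the terminase pair, and resembles deoxynucleoside kinases. That reassignment is computational, so we will call it putative.

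Each change will be logged with its original label, release and evidence. We will confirm that relatives share the arrangement and that another gene supplies any essential role removed. Unresolved proteins will form a separate, uncertain category.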